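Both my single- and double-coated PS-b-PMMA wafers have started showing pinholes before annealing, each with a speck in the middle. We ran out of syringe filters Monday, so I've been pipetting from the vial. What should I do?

The specks are almost certainly particles from the unfiltered solution, each opening a pinhole as the film dries. Borrow or order 0.2 µm PTFE filters, filter into a clean vial, and discard the first few drops.

If you must coat today, centrifuge in solvent-compatible tubes at about 10,000 g for 10 minutes and use only the top portion. Failing that, make fresh solution in a rinsed vial, let it stand overnight and draw from near the surface. Clean the blade or dispensing tools too, and try one spare wafer first.

If specks persist after filtering, inspect an uncoated wafer under glancing light for dust. Annealing won't heal these holes, so strip affected films in toluene and recoat. A grafted or crosslinked underlayer should survive.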